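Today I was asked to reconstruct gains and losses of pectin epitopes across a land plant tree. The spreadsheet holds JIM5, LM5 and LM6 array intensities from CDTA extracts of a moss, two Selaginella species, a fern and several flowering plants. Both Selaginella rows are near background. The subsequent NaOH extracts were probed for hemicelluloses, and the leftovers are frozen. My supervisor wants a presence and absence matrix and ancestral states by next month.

Those two rows would turn into an evolutionary loss, but they may only reflect solubility. Spikemoss pectin epitopes largely resist CDTA and appear in NaOH, which nobody probed for pectin. I will code them as unknown for now.

My first job is to thaw the alkali extracts and apply all three antibodies, with CDTA alongside. JIM5 belongs in that run because ester removal by 4 M NaOH does not necessarily abolish its binding. LM19 will cover unesterified homogalacturonan that it might overlook. I will include every species, since extractability differs by lineage and is poorly known for many.

From unsaturated spots at equal starting wall mass, NaOH / (CDTA + NaOH) will tell me what share of the extracted signal the spreadsheet missed. Binding in either extract counts as presence, provided unexpected positives decline with increasing polymer-specific enzyme against buffer controls.

Double negatives need section labeling and sugar analysis of whole walls, both extracts and residues before I consider scoring an absence. Only then can I reconstruct ancestors.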